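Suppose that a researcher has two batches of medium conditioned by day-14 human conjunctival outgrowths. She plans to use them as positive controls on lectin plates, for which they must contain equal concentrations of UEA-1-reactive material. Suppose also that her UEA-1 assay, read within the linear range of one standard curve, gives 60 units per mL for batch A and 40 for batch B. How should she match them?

The signal comes from lectin binding to sugars on the material present. It misleads when taken as MUC5AC production, since human outgrowths on plastic in keratinocyte serum-free medium release mucin even after full-size cellular MUC5AC has nearly vanished. Here, lectin-reactive content is itself the target, so the assay suffices.

Dilution conserves that content, giving C₁V₁ = C₂V₂. For 3 mL at 40 units per mL, V₁ = 40 × 3 ÷ 60 = 2 mL. She should mix 2 mL of A with 1 mL of unused medium and use B undiluted.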